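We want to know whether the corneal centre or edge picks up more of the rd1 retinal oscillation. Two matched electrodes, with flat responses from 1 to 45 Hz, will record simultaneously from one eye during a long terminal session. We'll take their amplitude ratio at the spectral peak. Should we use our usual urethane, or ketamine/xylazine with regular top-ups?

A drug that reaches the source of a signal can change that signal in every animal, so your choice could matter. Urethane does slow the rd1 rhythm to about 7-8 Hz and sharpen its peak, compared with the broad 10-15 Hz peak under ketamine/xylazine. Anyone reporting those properties would be misled.

For it to bias your comparison, though, it would have to favour one electrode. Both see the same oscillation at the same moment, their responses are flat, and tissue conducts these low frequencies almost equally. A slower or larger rhythm therefore enters both sides of your ratio.

Keep urethane for its long, steady anaesthesia. Find the peak in each eye, calculate the ratio from the same artefact-free epochs, and choose the position that gives the larger signal across mice.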